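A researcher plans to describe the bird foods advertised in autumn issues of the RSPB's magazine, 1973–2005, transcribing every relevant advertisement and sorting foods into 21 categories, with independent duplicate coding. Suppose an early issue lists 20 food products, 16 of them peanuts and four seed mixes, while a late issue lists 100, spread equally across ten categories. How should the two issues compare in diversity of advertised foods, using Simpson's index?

Simpson's index, taken as 1 − Σp², is the probability that two products drawn at random with replacement belong to different categories. In the early issue, the proportions are 0.8 and 0.2, so their squares sum to 0.68. In the late issue, ten proportions of 0.1 give a sum of 0.10. Unused categories contribute nothing.

One possible concern is that extra advertising space lets the later issue list more products. The index depends on proportions, however, so five times as many listings in the early mix would leave it unchanged. Short lists do bias it slightly downwards, but a random selection of only 20 products from the late issue would still average about 0.86. Applying the finite-sample correction gives about 0.34 for the early issue and 0.91 for the late one. List length therefore accounts for roughly 0.01 of a gap of 0.58. Limited space might have led early advertisers to feature only their best sellers, but that would affect a claim about everything on sale, whereas the stated aim is to describe what was advertised.

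Sorting also has a side effect, since it hides variety within a category such as seed mixes. The same scheme applies to both issues, and duplicate coding checks its consistency. Even if all four early mixes were given separate categories, the dominance of peanuts would hold that issue's index to 0.35.

The early issue should therefore score 0.32 and the late issue 0.90, equivalent to about 1.5 and 10 equally common categories on the reciprocal form of the index. Advertised foods are much more diverse in the late issue, both because more categories appear and because products are spread more evenly among them.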